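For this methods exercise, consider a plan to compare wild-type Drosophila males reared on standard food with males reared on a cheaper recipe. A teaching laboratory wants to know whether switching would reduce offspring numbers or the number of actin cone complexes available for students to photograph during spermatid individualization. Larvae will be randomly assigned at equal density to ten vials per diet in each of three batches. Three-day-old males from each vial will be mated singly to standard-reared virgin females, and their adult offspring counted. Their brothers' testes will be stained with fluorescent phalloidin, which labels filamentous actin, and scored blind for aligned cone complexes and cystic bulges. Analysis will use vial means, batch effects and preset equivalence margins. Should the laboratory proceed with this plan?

The plan depends most on three-day-old males being comparable between diets. If the cheaper food slows development, its males might emerge later, be smaller and have fewer cysts reaching individualization on the scoring day. A temporary lag could then look like a lasting defect.

That mechanism is plausible, but it does little damage here. Adult age is counted from emergence, which absorbs much of a larval delay, and individualization is known to run continuously in young adult testes. Any remaining shortage at three days would be a real shortage for students using such flies. The laboratory is asking what the food delivers, so an effect through body size or maturation belongs in the answer.

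A second possibility is that offspring counts conceal reduced sperm production, because a male can supply more sperm than one female uses. This would undermine a claim about maximum male fertility. The stated concern, however, is offspring numbers, which are counted directly. Standard-reared females confine that result to the male's diet, matching the comparison proposed.

Cone counts could also mislead if stalled complexes accumulated, making defective testes appear productive. Yet scoring alignment and cystic bulges helps distinguish orderly complexes from scattered ones, and the brothers' matings provide a separate functional result. Moreover, an aligned complex is available to photograph whatever its speed. Phalloidin shows the very structure the students need, so no untested proxy separates measurement from purpose.

Crowding, shared vial conditions and variation between food preparations are covered by equal density, random assignment, vial means and three batches. Using brothers avoids any effect of mating on the stained testes, and blind scoring limits observer bias. Thirty vials per diet cannot guarantee a narrow interval, but preset equivalence margins mean that noisy data will be read as inconclusive and will not pass as evidence of no difference.

None of these objections survives as a reason to alter the design, and there are good grounds for confidence that it answers the practical question. The laboratory should proceed as planned.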